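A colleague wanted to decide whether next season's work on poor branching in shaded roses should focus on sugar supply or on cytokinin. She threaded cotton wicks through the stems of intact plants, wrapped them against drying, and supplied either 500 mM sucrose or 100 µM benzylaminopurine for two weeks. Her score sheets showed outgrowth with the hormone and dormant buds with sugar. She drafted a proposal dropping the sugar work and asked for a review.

The decision should wait, because those buds may never have received the intended sugar. At 300 mM and above, sugar can crystallize along even a wrapped wick, reducing delivery by an unknown amount. The hormone response shows that the buds can grow, but says nothing about sucrose delivery.

Repeat the treatment at 500 mM through the rachis, the central stalk of the leaf at the target node. Remove all but the two leaflets nearest the stem and immediately immerse the freshly cut tip in a supported 1.5 mL tube of solution. Keep it submerged, and cut off another 0.5 cm after a week. Feed controls mannitol of matching osmolarity in the same way. Diluting the sugar to suit the wick would leave the high dose untested.

Confirm arrival by supplying about 3% of the sucrose as ¹³C-sucrose and comparing stem and bud enrichment with water-fed plants. Include the second week, when uptake is less certain. If sugar arrives and buds stay dormant, favoring cytokinin is reasonable for that light level.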